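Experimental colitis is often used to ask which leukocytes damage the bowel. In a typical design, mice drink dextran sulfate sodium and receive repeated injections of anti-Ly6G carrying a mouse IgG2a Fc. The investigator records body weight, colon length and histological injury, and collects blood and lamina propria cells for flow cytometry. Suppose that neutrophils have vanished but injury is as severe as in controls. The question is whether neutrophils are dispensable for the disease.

A depletion must be examined for cells gained as well as cells lost. Murinized anti-Ly6G can eliminate neutrophils yet increase monocytes, which might sustain the injury in their place. Evidence for this rise is limited and comes largely from blood and inflamed skin, so it must be measured directly in colitis.

Count both populations per microliter of blood at baseline, a day after each injection and before the next, and per centimeter of colon at necropsy. Because injected antibody masks Ly6G, identify neutrophils among live CD45+ CD11b+ cells as Ly6C-intermediate and Siglec-F-negative, and also CD115-negative in blood. Monocytes are CD115-positive in blood and Ly6C-high in tissue. Divide each mean count by that of colitic isotype controls and attach a confidence interval. Percentages are unsuitable, since removing one population enlarges every other share.

If monocytes rise, repeat the experiment with a regimen verified to leave them steady. Rat 1A8 may serve, although it depletes less efficiently, and genetic neutropenia is the fallback. Unchanged injury under both regimens argues against a neutrophil role only if both substantially reduced colonic neutrophils.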